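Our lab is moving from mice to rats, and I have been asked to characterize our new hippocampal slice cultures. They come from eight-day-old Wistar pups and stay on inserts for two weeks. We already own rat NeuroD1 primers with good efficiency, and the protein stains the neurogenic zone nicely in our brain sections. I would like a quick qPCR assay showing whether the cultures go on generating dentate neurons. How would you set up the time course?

The usual choice is a marker trusted from brain sections, but that trust does not carry over to RNA from cultured tissue. In mouse slices, total NeuroD1 message can barely move for a fortnight even as the supply of new granule cells shrinks about tenfold. A steady signal in your rats would therefore be no evidence of steady neurogenesis.

Build the assay around DCX and Hes5. Freeze tissue straight off the chopper, then on days 1, 3, 7 and 15, combining four to six slices per tube. Subtract the reference Ct from each target Ct to get ΔCt, and report 100 × 2^−(ΔCt − mean day 0 ΔCt). Untreated mouse tissue loses about half of each transcript within three days and eventually keeps about a quarter, which is a milder drop than the loss of new neurons.

The mouse evidence is thin, and rats may differ. Give sister slices BrdU for 48 hours from day 0 or day 7, fix them 14 days later, and count BrdU/Prox1 double-positive cells per dentate area. Discard any transcript that holds level while those counts fall.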